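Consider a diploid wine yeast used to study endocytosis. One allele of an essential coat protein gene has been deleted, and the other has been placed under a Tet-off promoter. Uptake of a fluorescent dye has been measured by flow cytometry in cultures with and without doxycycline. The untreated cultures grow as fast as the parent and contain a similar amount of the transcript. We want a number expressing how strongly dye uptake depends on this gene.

The natural first calculation divides repressed uptake, R, by untreated uptake, U. To see what that measures, follow how the cells were made.

The parent has uptake W. Deleting one allele and replacing the remaining promoter multiplies uptake by some factor b, so U = bW. Repression multiplies it by another factor r, so R = rbW. Therefore:

R/W = (U/W) × (R/U) = b × r.

In R/U, b cancels, although it may be part of the gene's effect. If construction halves uptake and repression does nothing further, R/U is 1 despite a twofold defect. Growth and transcript measurements cannot establish that b is 1, because neither measures uptake. Only W supplies b, and only rescue ties it to the gene. The procedure follows.

1. Integrate the gene with its native promoter and terminator into the conditional strain, starting with about 1 kb of each flank.

2. Find a doxycycline dose that lowers the transcript while largely sparing growth.

3. Measure uptake in parent, conditional strain and add-back side by side, with and without drug, in independent cultures.

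4. If the drug affects the parent, divide R by the parent's treated-to-untreated ratio. Report U/W, R/U and R/W.

5. Read U/W first. If its confidence interval excludes any meaningful departure from 1, R/U suffices. If U is abnormal and the add-back restores it, the gene affects uptake even when R/U is near 1. Failed rescue suggests a secondary mutation, a construct effect or a faulty add-back.

6. Repeat with an independent transformant. Heat or cell wall stress may also reveal hidden impairment in untreated cells.

Rescue restores dosage and regulation together, so separating them requires the heterozygous deletion. Even R/W may understate a true null. How often b departs from 1 is not well established, so measure it for your strain.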